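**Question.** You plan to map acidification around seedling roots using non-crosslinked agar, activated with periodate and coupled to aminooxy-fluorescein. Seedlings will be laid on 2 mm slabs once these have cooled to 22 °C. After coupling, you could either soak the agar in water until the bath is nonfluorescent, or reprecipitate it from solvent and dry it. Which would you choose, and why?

**Model answer.** Heat injury to the roots is no concern, because the slabs are cooled first.

The weakness of soaking is that it judges a solid by the liquid around it. When an impurity escapes slowly, the liquid can look clean while plenty remains inside. Labeled agarose keeps unbound fluorescein through weeks of water washing, probably through noncovalent retention. Agar consists largely of agarose, so the same trouble should be suspected, although it isn't established. Loose indicator could leach away or enter the roots, and the resulting dimming of the slab would exaggerate acidification.

I would choose reprecipitation, borrowing the procedure that leaves no detectable mobile dye in agarose. Dissolve 150 mg, by dry mass, completely in 20 mL DMSO, add acetone until precipitation ends, filter and soak overnight in 200 mL acetone. Rinse, dry and recast.

Its success in agar must be tested inside the gel, by fluorescence recovery after photobleaching. Bleach several 10 µm spots and follow them for about 500 seconds, extending one to 1–2 hours. Water-washed labeled agarose supplies a positive control. Adequately purified agar should show no recovery.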